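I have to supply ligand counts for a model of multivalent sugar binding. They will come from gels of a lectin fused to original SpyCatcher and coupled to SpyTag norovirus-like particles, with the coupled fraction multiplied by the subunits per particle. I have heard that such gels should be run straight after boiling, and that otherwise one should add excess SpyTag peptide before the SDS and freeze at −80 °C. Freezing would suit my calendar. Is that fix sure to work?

No, both the peptide quench and the freezing are untested. Prolonged storage of boiled samples does inflate apparent coupling in this system, going by bench experience rather than published data, and that would put too many lectins into my model. Before trusting frozen samples, I would need them to match a fresh aliquot, and I would need separately boiled partners, mixed and stored alike, to show no conjugate. Immediate loading removes the storage interval whatever the mechanism. I will therefore book the gel tank for coupling day and calculate ligand counts from samples loaded directly after heating.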